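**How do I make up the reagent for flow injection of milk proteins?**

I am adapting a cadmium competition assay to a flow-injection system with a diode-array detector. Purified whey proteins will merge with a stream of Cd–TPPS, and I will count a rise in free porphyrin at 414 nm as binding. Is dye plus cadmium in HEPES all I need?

**Best answer**

Add SDS as well. Aim for 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate, 50 mM HEPES–NaOH (pH 8.0) and 0.05 mg/mL protein after the streams merge. With equal flows, prepare each at double strength. Look for a 414 nm rise above water and 0.1 mg/mL lysozyme controls.

Proteins can displace the reagent's absorption maximum, so in buffer alone a binder may pass unnoticed. SDS at 0.1% can curb this better than weaker solutions. There is little evidence on the shift, and experience with the recipe comes from oysters, so treat it as a risk to test with whey.

Pump cadmium-free TPPS, 2 µM after mixing, and inject water and then your highest protein load. Do this with and without SDS, capturing 400–450 nm spectra. SDS should undo any change in the 414 nm peak's height or position. It must also leave the Cd–TPPS blank at 432 nm and a known binder positive.

If anything fails, move to isothermal titration calorimetry. Otherwise keep the SDS, but verify key results without dye or detergent, since unfolding may abolish binding.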